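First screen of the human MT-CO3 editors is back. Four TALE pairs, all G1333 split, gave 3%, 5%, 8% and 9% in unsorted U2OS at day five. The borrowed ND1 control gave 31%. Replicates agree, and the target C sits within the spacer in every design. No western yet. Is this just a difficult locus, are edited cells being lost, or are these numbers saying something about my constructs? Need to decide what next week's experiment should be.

My best bet is the constructs, particularly the split and its orientation. The ND1 result shows that delivery and detection work, but four pairs sharing one split haven't tested the locus fairly. Being inside the spacer isn't enough, because each architecture favours particular positions on each strand.

Before cloning, check the base immediately 5′ of your target C, on its own strand. Original DddA strongly prefers T. With A or C, use DddA11; with G, consider a DddA homolog that accepts that context. Also look at other Cs in your existing reads. A well-edited neighbour means the pair works and your target is badly placed or in a poor context.

Check your maps too. For a roughly central C, G1333 usually edits best with the C-terminal half on the TALE recognizing the strand opposite that C. If yours are reversed, prioritize swapping the halves. This is a mouse-cell default, so confirm it in U2OS.

Next week, I'd take the 8% and 9% pairs and build each with the G1333 halves swapped, and with G1397 in both orientations. Run those six beside the two originals, ND1 and untransfected cells, with equal amounts of each arm. If you have markers, sort double positives at 24–48 hours. Take lysate at 48 hours and blot for both arms against ND1, since one weak arm limits the whole pair. If one is missing or truncated, check its TALE repeats by whole-plasmid sequencing. Should cloning take longer, run the existing pairs anyway.

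Loss of edited cells is less likely this early, as CO3 mutations generally need high heteroplasmy to impair growth, although a pooled 9% could hide a few heavily edited cells. Sample at days 3, 6 and 10 in high-glucose medium with 50 µg/ml uridine and 1 mM pyruvate. Editing that rises and then falls relative to ND1 suggests selection or toxicity, so check mtDNA copy number. Editing that stays low despite good expression points to geometry or TALE binding.

If nothing improves, move the TALEs to shift the C by a few bases within a 14–18 bp spacer, and try DddA6 or DddA11 with G1397, watching for bystanders. Only then would I call the locus difficult.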